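Why might hormone-sensitive breast cancer cells almost ignore estradiol? When they sit in the same medium for days, substances that they secrete probably accumulate and mute the response. Changing the medium daily strengthens it. More generally, a system that keeps its own products may lose its sensitivity to what we are testing.

**Exercise**

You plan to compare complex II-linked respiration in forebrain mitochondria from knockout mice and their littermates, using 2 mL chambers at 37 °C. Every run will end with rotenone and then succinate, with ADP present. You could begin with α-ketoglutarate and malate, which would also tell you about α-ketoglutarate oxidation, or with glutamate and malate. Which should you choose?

**Solution**

The final rate is read amid the products of earlier reactions, and any that are inhibitory will hold it down. The chamber corresponds to the unchanged culture, the genotype effect to the hormone response, and oxaloacetate, which inhibits complex II, probably to the secretions. A real deficit could therefore pass for normal capacity. Here, though, you clear the product with a reaction, since aspartate aminotransferase uses glutamate to consume it, whereas α-ketoglutarate drives the reverse.

Choose glutamate. Even after rotenone, an α-ketoglutarate start costs brain mitochondria at least 40% of their succinate rate and can hide a difference of about 20%. Use 10 mM glutamate and 2 mM malate, add 2 mM ADP and 10 mM pyruvate, and follow with about 1.5 µM rotenone and 10 mM succinate. Give α-ketoglutarate its own runs.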